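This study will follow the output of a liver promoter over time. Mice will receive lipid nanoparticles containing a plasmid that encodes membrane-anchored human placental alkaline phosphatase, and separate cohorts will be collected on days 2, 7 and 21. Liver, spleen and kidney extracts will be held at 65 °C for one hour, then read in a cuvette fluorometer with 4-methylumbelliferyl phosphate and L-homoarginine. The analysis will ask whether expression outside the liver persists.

High kidney activity will be presumed endogenous, because mouse kidney phosphatase activity can survive both heat and inhibitor and mimic persistent expression. Its size is poorly documented, so every collection will include several vehicle-treated mice. For each organ and day, we will report treated minus vehicle mean activity per milligram of protein, with a confidence interval. Renal expression will be declared only if an excess is corroborated by staining or reporter mRNA. If both groups read similarly high and staining is negative, kidney will be excluded from specificity comparisons, with the reason stated.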